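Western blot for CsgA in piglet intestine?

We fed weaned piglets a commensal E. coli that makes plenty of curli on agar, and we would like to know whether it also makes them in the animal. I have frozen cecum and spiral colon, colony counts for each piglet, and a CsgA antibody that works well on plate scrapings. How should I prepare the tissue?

Most people would borrow the culture protocol and treat once with formic acid. Gut curli can survive that and stay in the gel well, leaving no monomer band even in a positive animal. Budget a little over three days for three treatments.

Grind the tissue under liquid nitrogen and boil 50 mg in 500 µL SDS sample buffer for 10 minutes. Pellet at 25,000 × g for 5 minutes and wash twice with water. In a hood, disperse in 500 µL of 90% formic acid, freeze at −80°C for an hour, and lyophilize for 24 hours in acid-compatible equipment. Do the acid, freezing and drying three times altogether, with fresh acid.

Resuspend in 50 µL sample buffer, spin, and immediately load 20 µL unboiled. Transfer with the wells attached. Expect CsgA at 15–17 kDa and its dimer at twice that. Signal only in the well calls for more rounds.

This approach comes from Salmonella in mice and is untested in your system. Compare zero, one and three rounds on equal aliquots, alongside curli-free tissue, and watch for signal moving from well to bands.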